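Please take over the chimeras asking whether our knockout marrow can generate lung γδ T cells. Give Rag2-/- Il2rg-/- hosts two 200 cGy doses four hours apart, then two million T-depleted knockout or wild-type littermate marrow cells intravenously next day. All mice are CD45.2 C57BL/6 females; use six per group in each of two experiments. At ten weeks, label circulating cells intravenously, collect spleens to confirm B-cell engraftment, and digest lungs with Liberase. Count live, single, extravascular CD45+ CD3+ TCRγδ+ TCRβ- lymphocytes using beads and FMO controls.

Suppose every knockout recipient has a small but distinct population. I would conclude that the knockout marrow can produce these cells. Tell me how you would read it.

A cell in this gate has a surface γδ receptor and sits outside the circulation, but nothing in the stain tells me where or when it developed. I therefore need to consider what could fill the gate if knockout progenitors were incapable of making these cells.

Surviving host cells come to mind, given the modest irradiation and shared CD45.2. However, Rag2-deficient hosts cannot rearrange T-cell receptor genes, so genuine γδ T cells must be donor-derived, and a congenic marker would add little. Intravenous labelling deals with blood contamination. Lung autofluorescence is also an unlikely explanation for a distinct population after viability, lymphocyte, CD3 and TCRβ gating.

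Could mature γδ cells have arrived with the graft and expanded? That is a real concern when unfractionated marrow or spleen cells enter an empty host. Here the marrow is T-depleted, and γδ cells are rare in it to begin with. Any that escaped would themselves have developed in a knockout animal. Meanwhile, the graft supplies plenty of progenitors, and ten weeks allows thymic development and lung seeding. New production is the simpler explanation for a population in every recipient across two experiments, with splenic B cells confirming engraftment.

Nor does its small size undermine the reading. Residual host innate lymphoid cells, which some labs detect in this strain and others do not, could matter in a gate that required no antigen receptor, but this one requires both CD3 and TCRγδ.

I would run the chimeras as planned and conclude that knockout marrow can produce lung γδ T cells. Whether it does so at normal efficiency is a separate question for the wild-type counts.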